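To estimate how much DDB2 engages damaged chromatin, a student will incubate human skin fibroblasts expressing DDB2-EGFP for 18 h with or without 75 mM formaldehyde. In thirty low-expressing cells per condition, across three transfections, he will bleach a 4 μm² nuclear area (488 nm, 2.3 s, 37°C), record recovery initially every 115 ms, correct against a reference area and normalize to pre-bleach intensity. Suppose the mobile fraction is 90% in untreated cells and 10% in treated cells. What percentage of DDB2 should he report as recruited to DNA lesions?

Photobleaching recovery measures whether fluorescent molecules can move into the bleached area during the recording. It does not reveal what holds the others still. The tempting calculation takes the rise in immobile fraction from 10% to 90% and assigns 80% of DDB2 to lesions, which requires lesion binding to be the only new restraint.

However, 75 mM formaldehyde is about 0.23% by weight per volume. That is hundreds of times the concentrations usually used to damage DNA in surviving cells, and approaches the 1% used to crosslink chromatin in ten minutes. Over 18 hours, it should kill and substantially fix the fibroblasts, linking DDB2 to histones and other neighbours whether or not a lesion is present. EGFP commonly stays fluorescent after fixation, so the nuclei could still look suitable for imaging. Reference correction and normalization cannot remove this effect, which is large enough to explain the entire change.

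A related possibility is that formaldehyde slows the tag itself. Merely modifying EGFP would barely alter diffusion, and modest slowing would delay recovery without lowering its plateau. What matters is covalent tethering through either part of the fusion, so changing the label would not help.

If DDB2 recognized no formaldehyde lesions at all, the expected result would still be a nearly flat recovery curve. A DDB2 mutant unable to bind damage should be similarly immobilized, and even nuclear EGFP alone would probably lose much of its mobility.

He should therefore report no percentage as recruited to lesions. The supported statement is that the immobile fraction rose from 10% to 90%, most likely through fixation. Estimating recruitment requires a shorter exposure at roughly 0.1 to 0.5 mM, with viability confirmed at imaging and UV as a positive control. Any added immobilization should be absent with both nuclear EGFP and the binding-defective mutant.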